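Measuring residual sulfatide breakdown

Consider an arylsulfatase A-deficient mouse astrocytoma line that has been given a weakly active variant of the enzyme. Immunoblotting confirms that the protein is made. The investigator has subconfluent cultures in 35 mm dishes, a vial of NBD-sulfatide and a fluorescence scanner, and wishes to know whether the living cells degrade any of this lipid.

Deliver the lipid as you would DNA. Per dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, combine with 1.5 µL FuGENE HD, and add to the medium. This cationic reagent roughly triples or quadruples uptake of the anionic lipid over albumin, although the evidence is narrow, so check both carriers yourself. After 6 hours at 37 °C, wash and chase for 18 hours. Recover lipids from the chase medium on C18 and quantify them by thin-layer chromatography. Products are mostly exported, so cell extracts alone could miss weak activity.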